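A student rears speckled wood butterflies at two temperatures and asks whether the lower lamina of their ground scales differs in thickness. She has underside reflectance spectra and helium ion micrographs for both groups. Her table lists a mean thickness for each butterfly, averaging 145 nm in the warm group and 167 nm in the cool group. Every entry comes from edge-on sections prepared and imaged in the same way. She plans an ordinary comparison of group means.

Lamina spectra often lie 40–80 nm redward of section-based predictions using index 1.56, mimicking 20–25 nm of extra thickness.

**When does that matter?** It matters when converting between spectra and thickness. Tilt and coating cannot explain it, and laboratories disagree, so check such conversions against your own paired measurements.

**Could it produce her 22 nm difference?** It could not, because both groups' values came from sections.

**How should she proceed?** She should compare the unadjusted means, treating butterflies as replicates, and report the difference with a confidence interval.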